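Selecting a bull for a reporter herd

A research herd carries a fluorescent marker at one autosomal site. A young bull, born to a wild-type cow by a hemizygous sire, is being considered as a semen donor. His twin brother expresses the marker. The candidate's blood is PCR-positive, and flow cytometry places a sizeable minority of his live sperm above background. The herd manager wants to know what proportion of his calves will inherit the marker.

Neither measurement establishes that this bull is a carrier. Cattle twins usually share placental circulation, so his blood may contain his brother's cells for life. In marmosets, which also exchange blood before birth, a non-carrier can even have fluorescent sperm without detectable transgene DNA. Evidence for that effect is slight, and it cannot be assumed in cattle, but testing the bull's DNA settles his status either way.

Run transgene PCR on his sperm beside known positive and negative samples. Also test skin fibroblasts, with a host-gene control, after culturing, freezing, thawing and regrowing them for at least five days to deplete blood-derived cells. Verify that depletion works in cattle using a heifer born twin to a bull, whose treated culture should lack SRY.

Accept the candidate if both samples are positive, and expect no transmission if both are negative. Semen can contain leukocytes, so faint or discordant results call for purified sperm. Once confirmed, he should pass the insertion to half his calves, regardless of the fluorescent percentage.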